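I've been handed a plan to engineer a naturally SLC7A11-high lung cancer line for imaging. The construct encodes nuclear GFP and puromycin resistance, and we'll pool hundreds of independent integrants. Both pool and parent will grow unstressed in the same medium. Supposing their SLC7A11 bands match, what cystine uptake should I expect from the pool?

An unlucky insertion site is the obvious concern, but pooling hundreds of integrants dilutes any such accident.

Predicting an engineered line's activity from its band does raise the question of crowding, in which additions compete for something in fixed supply. Cas9 cuts less target amid sheared genomic DNA, probably because that DNA occupies it. Likewise, extra SLC7A11 probably has to contend for the trafficking partner SLC3A2, so lines given it need matching by uptake and usually a stronger band.

Crowding requires a new claimant, though, and neither nuclear GFP nor the resistance enzyme uses SLC3A2. All the pool's SLC7A11 is endogenous, in its usual background. I'll read the matching bands in the ordinary way, expect roughly parental uptake, and proceed to imaging.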